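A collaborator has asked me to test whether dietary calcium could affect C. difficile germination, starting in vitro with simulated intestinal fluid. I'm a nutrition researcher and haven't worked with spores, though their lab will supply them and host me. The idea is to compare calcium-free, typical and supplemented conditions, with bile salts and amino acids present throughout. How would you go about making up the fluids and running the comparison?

I'd make one base without added calcium and split it three ways. Use 50 mM HEPES and 100 mM NaCl at pH 7.0, with 2 mM taurocholate and 1 mM glycine. Standard simulated intestinal fluids often contain phosphate, which precipitates calcium, and pancreatin or bile extracts bring calcium of their own.

Add CaCl2 at 0, 2 and 10 mM as approximate starting conditions, match ionic strength with NaCl, and recheck the pH. Call the first "no added calcium", since reagents carry traces and spores release their own. Don't strip it with EGTA or Chelex resin, because germination appears to need micromolar calcium, far below gut levels, and removing that could exaggerate the dietary effect. First, pilot glycine from 0.1 to 30 mM and choose a level giving a partial response, or calcium will have no room to show an effect.

Add washed, purified spores to an OD600 of about 0.5 and read every 2 minutes for 2 hours at 37 °C. Germination lowers OD by up to about half and works in air. Include controls without taurocholate, spore-free blanks and a positive control with 10 mM taurocholate and 50 mM glycine. Compare rates across three spore preparations in triplicate, confirming by phase contrast.

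Then repeat with realistic phosphate and mixed bile salts, measuring free calcium, because much dietary calcium is bound in the gut. Get the host lab's containment training first, and remember that ethanol won't kill spores, so use bleach.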